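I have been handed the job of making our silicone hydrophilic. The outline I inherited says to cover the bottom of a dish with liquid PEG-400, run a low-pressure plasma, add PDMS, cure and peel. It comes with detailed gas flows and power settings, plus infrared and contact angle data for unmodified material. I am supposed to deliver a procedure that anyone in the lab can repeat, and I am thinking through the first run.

What stands out is that "cover the bottom" gives no depth. I could follow that instruction faithfully and use several times too much. I need about 20–30 μm, whereas just one millilitre in a 9 cm dish is around six times that.

Why should I care what lies beneath a surface treatment? The skin has to bear the silicone. Its folds dip only about 20–50 μm, so in a shallow film they can probably stand on the dish. Beyond about 50 μm, I should expect an incomplete or sunken skin and a water-repellent casting.

I will get there by draining. First I will activate the bare dish in Ar/O2 plasma so the PEG wets it, and take its weight. Next I will flood it at about 0.1 g/cm² and leave it facing downward at about 35° under vacuum, which degasses it too. I will try an hour, then weigh again.

My depth in micrometres is 10,000 × m/(1.123 × A), where m is the grams left and A is the floor area in cm². That makes my target 2.2–3.4 mg/cm², bearing in mind that anything clinging to the walls counts toward the weight. I will alter the time until I hit it, and write that weight into the procedure.

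Only then do I run the plasma. Since Ar/O2 skins stay patchy, I prefer about 200 nm of ethylene plasma polymer between two argon treatments. I want to see an unbroken matte surface before casting. If there are merely cloudy islands, the next dish drains longer.

After curing, peeling and rinsing, I will look for angles of 0–20° across the face and PEG absorption near 2860 and 3100–3650 cm⁻¹. At 115°, I will question depth before touching the power. The support mechanism is unconfirmed and the cutoff loosely mapped, so I should try a few depths here.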